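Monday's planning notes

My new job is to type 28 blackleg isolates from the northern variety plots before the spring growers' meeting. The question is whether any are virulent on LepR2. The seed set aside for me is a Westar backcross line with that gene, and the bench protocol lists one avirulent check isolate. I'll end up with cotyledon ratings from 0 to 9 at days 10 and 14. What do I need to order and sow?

I need different seed before anything else. LepR2 responds weakly in Westar-derived material, where an avirulent isolate can reach 7 or more. If I simply counted means above 6, I could announce a breakdown that doesn't exist. My one check wouldn't protect me, since the weakening shows with some isolates and not others.

The mechanism is unknown. Signalling partners might differ, and seed that isn't homozygous hasn't been ruled out for these lines. I can make the calls without settling that.

I'll order homozygous Topas-LepR2 and its susceptible parent, DH16516, then test the stock with several known avirulent isolates and a virulent one. At day 14, I expect roughly 2–5 for the former and generally above 8 for the latter.

Anything high on the backcross stays undetermined until I run all three lines together, with eight seedlings each and four wounds per seedling. If the parent isn't above 8 at day 14, I'll repeat with fresh inoculum. Otherwise, I'll report avirulence where Topas-LepR2 resists, virulence where it is fully diseased, and the rest as unresolved.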